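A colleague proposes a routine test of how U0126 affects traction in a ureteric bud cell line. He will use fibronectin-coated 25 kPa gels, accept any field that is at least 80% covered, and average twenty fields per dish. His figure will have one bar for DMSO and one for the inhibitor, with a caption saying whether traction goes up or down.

Fields collected under this rule will be a mixture of sheets with gaps and sheets that have closed, in proportions set by that day's growth. For these cells and gels, the two kinds give opposite answers. U0126 traction lies below control at about 80% and above it at 100%, because the control value is almost threefold lower in closed sheets and the treated value does not detectably move. His two bars could show a rise, a fall or nothing, depending on the mixture.

Narrowing the rule to one coverage would give a valid result for that state alone. For his broader question, he should seed two densities from one passage on one gel batch, so that both states are available on the same day. Each needs DMSO and U0126 dishes with equal exposure. He should classify fields by coverage, compare cell densities, and calculate root mean square traction under the cells, repeating with fresh cultures.

The plan should go forward with four bars of absolute traction and a caption identifying which group changes.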